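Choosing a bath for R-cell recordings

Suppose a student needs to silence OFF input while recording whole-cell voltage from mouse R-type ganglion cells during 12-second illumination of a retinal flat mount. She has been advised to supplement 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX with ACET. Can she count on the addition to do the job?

Yes, for most of that input. The three standard drugs leave the OFF pathway partly active in R-cells, producing a modest hyperpolarization throughout illumination and, in some cells, a burst afterward. This remainder depends largely on GluK1 kainate receptors, and blocking them with 1 μM ACET removes the bulk of it. Raising DNQX has not been shown to work equally well. Since laboratories report different results, she should document the change in membrane voltage as ACET washes in, which spike counts alone could miss. She should then collect her data in all four drugs.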